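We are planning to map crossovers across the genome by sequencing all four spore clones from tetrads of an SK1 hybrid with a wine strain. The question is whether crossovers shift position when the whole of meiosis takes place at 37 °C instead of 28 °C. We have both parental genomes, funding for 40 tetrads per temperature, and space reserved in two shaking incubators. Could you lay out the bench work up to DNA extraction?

Plan to sporulate on acetate agar at both temperatures. Your main risk is having no hot tetrads to sequence. At 37 °C, SK1 itself sporulates only sparsely in shaken liquid, although most of its cells can do so on plates. A failed flask could push you toward a cooler treatment or a brief heat exposure, and either would change your question.

Hybrids with SK1 often sporulate on plates at this temperature, but some do not, and direct evidence comparing the methods is limited to very few strains. Pilot your cross both ways and confirm the choice by tetrad yield before booking sequencing.

1. Start at least three independent colonies in 5 mL YPD each, and grow them overnight at 30 °C. Skip acetate pregrowth.
2. Collect the cells with a gentle two-minute spin and suspend them in 450 µL sterile water.
3. Spread 150 µL on each plate, using 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Hold plates from every culture at 28 °C and 37 °C for ten days. Liquid controls would confound method with temperature. Harvest earlier only if your own time course supports it.
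5. Lift a quarter of the lawn into 1 mL water with a bent pipette tip, and examine it within three days.
6. Make two counts of at least 200 cells. Calculate efficiency as asci / (asci + unsporulated cells), and record the four-spored fraction separately, because incomplete asci cannot serve your design. At a fraction of 0.2, for example, finding 40 tetrads takes about 200 cells.
7. Dissect about 24 tetrads per temperature to estimate viability, then continue until you have 40 with four living spores, drawn from all the cultures.
8. Grow those spore clones for DNA extraction.

When you report the maps, state that they describe only meioses that produced four viable spores.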